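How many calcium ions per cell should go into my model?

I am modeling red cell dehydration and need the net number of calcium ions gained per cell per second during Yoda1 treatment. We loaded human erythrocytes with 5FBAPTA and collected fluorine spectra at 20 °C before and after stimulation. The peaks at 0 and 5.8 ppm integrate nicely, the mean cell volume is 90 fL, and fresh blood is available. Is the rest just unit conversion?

Best answer: Fix the flux first, or your model will inherit a low input. About a third of the chelated calcium can be invisible at 20 °C, apparently because its complex binds to protein and the resonance broadens away.

Repeat the incubation with CO-treated cells and vehicle controls. Wash in calcium-free saline to remove external calcium and leaked indicator, freeze and thaw, and acquire relaxed spectra at 37 °C. Fit the areas at 0 ppm (F), 5.8 ppm (B) and about 7.3 ppm (P), without letting baseline correction erase the last, broad one. Count P as calcium-bound, so f = (B + P)/(F + B + P).

Find total chelator, C, in moles per liter of cells by spiking with its potassium salt. With t in seconds, net flux is J = C × (final f − initial f)/t. Ions per cell per second equal J × 9.0 × 10⁻¹⁴ × 6.02 × 10²³. This excludes anything pumped back out.

The one-third figure rests on thin evidence, so measure P rather than rescaling. Until then, treat your input as a probable lower bound.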